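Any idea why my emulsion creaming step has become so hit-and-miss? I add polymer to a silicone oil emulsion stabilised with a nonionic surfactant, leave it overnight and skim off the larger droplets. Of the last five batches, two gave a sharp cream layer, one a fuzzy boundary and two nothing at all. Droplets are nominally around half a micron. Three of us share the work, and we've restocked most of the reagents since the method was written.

My best bet is that your recipe sits close to the threshold for depletion flocculation, and a restocked polymer has tipped it over the edge. Single half-micron droplets barely rise overnight, so a small change in attraction can give a sharp layer, a fuzzy one or nothing. Compare the old and new labels for molecular weight or viscosity grade, bearing in mind that lots vary too.

Next I'd suspect how the polymer stock is made, especially with three people involved. Undissolved gel lowers the dose, viscous stocks pipette badly, and long chains can degrade with hard mixing or age. Make one shared stock, dissolve it gently overnight and dispense it by weight.

The emulsion itself may also vary. Smaller droplets need more polymer, so fix the homogeniser settings, time and batch volume, and measure the size if you can. Keep the surfactant grade and concentration constant too, since it affects droplet size and its spare micelles add to the attraction. Leave batches at a steady temperature, well below the surfactant's cloud point.

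To separate these, first list the five batches against operator and reagent lots. Then take a failed emulsion from before polymer addition and set up identical tubes at 0, 0.5, 0.75, 1, 1.5 and 2 times the usual dose, keeping the oil fraction constant. Repeat with the old polymer and a good emulsion if any remain. A threshold that shifts with the polymer implicates the lot or stock, while one that shifts with the emulsion points to size or surfactant. Under a microscope, clusters should show within an hour.

For production, use the lowest dose that gives a sharp layer with a little margin, because excess brings up the small droplets too and can form a gel. If batches still drift, run this tube series on each before committing it. Your failed batches can probably be rescued with more polymer, and centrifuging at a fixed speed and time is the fallback.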